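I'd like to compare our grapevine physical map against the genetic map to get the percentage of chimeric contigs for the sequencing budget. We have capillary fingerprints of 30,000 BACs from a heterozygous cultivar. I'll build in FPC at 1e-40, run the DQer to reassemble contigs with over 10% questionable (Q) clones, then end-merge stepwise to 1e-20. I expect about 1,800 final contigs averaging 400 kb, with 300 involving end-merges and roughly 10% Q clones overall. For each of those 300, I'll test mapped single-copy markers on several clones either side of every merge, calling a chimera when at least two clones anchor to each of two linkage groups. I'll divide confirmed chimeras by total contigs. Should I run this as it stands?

The quantity wanted is the fraction of all contigs that are chimeric, so the numerator and denominator must cover the same population.

The expected map spans 1,800 × 400 kb, or 720 Mb, against a genome of roughly 490 Mb. This suggests that the haplotypes will often assemble separately. Some end-merges will therefore reunite allelic contigs, but these share a linkage group and will not be miscalled.

Requiring two clones per linkage group protects against a single misplaced clone. The rule also misses false joins within a chromosome, but with 19 chromosomes, only about one random false join in 19 is of that kind. This is tolerable for budgeting.

Testing only end-merges has a larger effect, because it counts the other 1,500 contigs as correct without examination. That is justified only if the initial build and the DQer leave almost no chimeras. A cutoff of 1e-40 suppresses chance matches, but repeats can produce real shared bands, and a well containing two BACs can match two unrelated regions strongly.

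The DQer would have to catch those joins, yet it responds only to the proportion of poorly fitting clones. An average contig holds at most about 17 clones, so one bridging Q clone contributes about 6% and passes. Band differences between haplotypes also generate Q clones in correct contigs, and with 10% expected overall, the threshold sits at the background level. Passing it does not establish that a contig is sound.

The omission could dominate the result. For illustration, 30 chimeras among the merged contigs would be reported as 1.7%. If just 5% of the others were chimeric, they would add 75, making the true figure 5.8%. The plan as it stands therefore gives only a lower bound, which could leave sequencing underfunded.

The assembly can stay as planned, but the marker testing should change. Random samples should be drawn from both classes, for example 100 merged and 150 unmerged contigs, and tested with markers spread from end to end under the same calling rule. The percentage of contigs joining different linkage groups is then 100 × (300 × merged chimera fraction + 1,500 × unmerged chimera fraction) / 1,800, reported with a confidence interval.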